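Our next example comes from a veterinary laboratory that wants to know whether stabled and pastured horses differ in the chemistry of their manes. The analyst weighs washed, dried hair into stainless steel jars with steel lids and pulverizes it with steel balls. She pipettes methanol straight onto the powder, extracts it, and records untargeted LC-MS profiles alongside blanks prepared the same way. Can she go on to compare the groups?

Yes, she can. Adding solvent to the milling vessel causes trouble when steel beads have scratched a plastic tube, because the solvent draws out contaminants that can suppress signals. In that case, you first move the dry powder to a clean tube and weigh it. But her jars and lids are steel, so there is no plastic wall to damage, and extracting in place keeps all her sample. She should filter against her blanks, divide each intensity by the dry hair mass she loaded, and compare the horses.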